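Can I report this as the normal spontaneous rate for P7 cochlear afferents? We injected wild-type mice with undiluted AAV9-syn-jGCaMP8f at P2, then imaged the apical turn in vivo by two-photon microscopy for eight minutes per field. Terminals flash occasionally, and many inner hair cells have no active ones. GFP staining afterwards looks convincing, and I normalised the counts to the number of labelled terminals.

**Best answer:** Report it only as a lower bound, and measure the baseline in Snap25-GCaMP6s mice or NeuroD1-Cre mice carrying Cre-dependent GCaMP6f. You may detect around ten times more events. Even undiluted virus seems to leave these small terminals so faint that weak transients vanish into noise. Antibody staining doesn't establish live brightness, and normalising can't recover peaks you never saw. The expression explanation is likely but unproven, so graph rate against resting fluorescence in both groups. Keep the virus for large contrasts between identically injected animals, such as whether a knockout abolishes activity.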